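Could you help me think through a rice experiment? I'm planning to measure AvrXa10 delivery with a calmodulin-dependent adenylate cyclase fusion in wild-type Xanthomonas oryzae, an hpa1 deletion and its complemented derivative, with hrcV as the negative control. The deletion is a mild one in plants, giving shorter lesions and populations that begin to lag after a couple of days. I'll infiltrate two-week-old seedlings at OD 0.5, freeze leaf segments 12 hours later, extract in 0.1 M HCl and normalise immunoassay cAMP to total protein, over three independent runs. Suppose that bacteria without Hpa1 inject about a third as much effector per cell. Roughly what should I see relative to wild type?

The cyclase becomes active only when it meets calmodulin inside rice cells, so cAMP reflects the total effector delivered, which is delivery per bacterium multiplied by the number of bacteria. Normalising to total protein, nearly all of it from the leaf, would not correct for a smaller mutant population.

However, you are infiltrating equal, dense inocula directly into the tissue and sampling at 12 hours, whereas this mutant only begins to lag after a couple of days. Numbers should still be closely matched, and any slight difference would be small beside a threefold change in delivery.

Within the assay's working range, cAMP should roughly track the amount of fusion injected. The hrcV strain should sit at leaf background, and the complemented strain should return to about the wild-type level. Allowing for ordinary scatter between runs, expect the hpa1 deletion to give about a third of wild-type cAMP after background subtraction, clearly above hrcV.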